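Does a living cell prove that its DNA wasn't cut? In fission yeast, a nuclease can cut efficiently near an expendable chromosome tip while nearly every cell survives by acquiring a replacement end. A killing assay needs both cutting and a fatal consequence, so it misses activity whenever the second is absent.

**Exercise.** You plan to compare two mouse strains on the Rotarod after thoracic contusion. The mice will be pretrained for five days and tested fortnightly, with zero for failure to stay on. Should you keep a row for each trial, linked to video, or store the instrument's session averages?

**Solution.** This score also requires two things, so a low value is ambiguous. Motor ability corresponds to cutting, and trying corresponds to the fatal consequence. Trained rats may refuse to grip after this injury, and their zeros add variance and dilute differences. In mice that is a suspicion, which a filmed pilot should test.

Keep individual trials, and record attempt separately from latency. Define it beforehand as forepaw grasp with effort, judged blind. Score failed attempts as zero, allow two rested retries for non-attempts, and leave persistent refusals blank. Cutting can be verified directly, whereas a refuser's ability on the rod stays unknown. Commit in advance, therefore, to reporting refusals by strain and session, and to analysing them both as missing and as zero.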